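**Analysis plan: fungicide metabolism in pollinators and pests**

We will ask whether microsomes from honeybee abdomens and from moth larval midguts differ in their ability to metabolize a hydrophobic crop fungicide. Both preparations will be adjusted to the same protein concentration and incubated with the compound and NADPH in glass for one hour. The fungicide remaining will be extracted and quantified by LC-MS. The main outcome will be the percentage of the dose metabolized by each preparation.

Each insect preparation will be compared with its own no-NADPH control, incubated and extracted exactly like its reactions. A single control would assume that both lose the same amount without metabolism. That assumption fails for 100 µM tamoxifen, whose loss within two hours differs by tens of percentage points between human liver and Chinese hamster ovary microsomes at 0.5 mg/mL, even in glass. The effect has not been established for this fungicide or these insects, but we will not presume them exempt. A control that loses too little can generate all the apparent metabolism, and one that loses too much conceals it. We adopt separate controls as existing practice, which has yet to be evaluated alongside shared controls.

**Primary calculation.** Both arms will be run in triplicate, with a microsome-free blank. Within each preparation, percent depletion will equal 100 × (parent without NADPH − parent with NADPH) / parent added. Differences within replicate scatter will be reported as unresolved. Because controls do not prevent loss, measured concentrations will accompany nominal ones.

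**Weak signals.** Where background loss or scatter rivals depletion, we will quantify metabolites against authentic standards and subtract amounts in the corresponding control. Totals will be presented as lower bounds. Product recovery will be checked in both preparations before species are compared.

**Conditions for sharing.** Before any control is shared, each preparation will be incubated in triplicate without NADPH, using the assay's conditions, sampling and extraction. Initial and final parent will be measured against the same dose prepared directly in extraction solvent. Sharing will require both the between-preparation difference and the scatter to be small relative to the depletion we need to detect. No cause will be inferred from this check.

**Missing controls.** If a preparation has only an unchecked control from the other species and no metabolite data, we will report parent recovered, issue no turnover estimate even provisionally, and repeat the incubation.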